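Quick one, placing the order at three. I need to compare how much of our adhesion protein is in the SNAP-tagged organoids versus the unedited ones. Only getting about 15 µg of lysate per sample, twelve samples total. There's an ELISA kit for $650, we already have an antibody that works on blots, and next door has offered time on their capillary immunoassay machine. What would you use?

I'd take the capillary machine with your existing antibody and skip the ELISA. It needs only about 1 to 3 µg per capillary, leaving plenty for repeats. It also separates the fusion, about 20 kDa heavier, from untagged or cleaved protein, and has no membrane transfer step to favor one size over the other.

Before three, ask next door which consumables they have. On a Jess or Wes, you'll want enough for three 25-capillary runs, a detection module matching your antibody's host species, and total protein reagents. Choose the 12 to 230 kDa separation module, or 66 to 440 kDa if the fusion runs near or above 200 kDa. Go by its apparent size on your blots, since glycosylated adhesion proteins often run high.

Not every blot antibody works in capillaries, so use the first run as a pilot on spare or pooled lysate from each genotype. Try 0.1, 0.3 and 0.9 mg/mL lysate against antibody at 1:10, 1:50 and 1:250, with a no-primary control. Pick a near-saturating antibody concentration and a load where peak area scales with input. If the protein aggregates on boiling, denature at 70°C for ten minutes. Check that the epitope is away from the tag insertion, too.

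Then run all twelve together, repeat on a second plate, and normalize peak areas to total protein. If you haven't harvested yet, wash off any Matrigel with cold recovery solution, because it inflates protein measurements, and avoid trypsin, which clips adhesion proteins.

If the antibody fails the pilot, fall back on a fluorescent Western with about 5 µg per lane and a dilution series, checking that both forms transfer fully. A tag can weaken detection, so confirm any apparent drop by immunostaining for the native protein, especially if the fusion smears or splits. The ELISA would make sense for many more samples or a protein too scarce for either method, but only if it's validated for lysates and recognizes both forms equally.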